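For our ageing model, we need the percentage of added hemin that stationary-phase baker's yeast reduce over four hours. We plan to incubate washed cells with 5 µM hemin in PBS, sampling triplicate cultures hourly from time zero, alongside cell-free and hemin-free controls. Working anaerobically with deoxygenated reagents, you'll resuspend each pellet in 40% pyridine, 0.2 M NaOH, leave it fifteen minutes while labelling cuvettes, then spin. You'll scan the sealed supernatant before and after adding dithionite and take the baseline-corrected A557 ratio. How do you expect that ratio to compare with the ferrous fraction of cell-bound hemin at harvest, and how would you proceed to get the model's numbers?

The ratio reports the ferrous fraction at harvest only if the iron keeps its oxidation state until the first scan. Deoxygenated reagents and sealed cuvettes largely deal with reoxidation. Your hemin-free control estimates endogenous heme, and standards can correct for the ferric complex's absorbance at 557 nm.

Reduction during extraction is much harder to dismiss. Alkaline pyridine releases heme together with glutathione, protein thiols and other cellular reductants. The alkali converts thiols to reactive thiolates, while pyridine ligation stabilizes ferrous heme. With millimolar glutathione inside yeast, reductants will probably far outnumber the hemin, and they have fifteen minutes plus the spin to act, with no oxygen to reverse the reaction. Hemin that was merely stuck to the wall in ferric form can thus be read as reduced.

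The cell-free control lacks those reductants, so it would miss this. Subtracting time zero won't rescue a signal already near its ceiling, and scanning sooner cannot exclude reduction during mixing. The pellet also omits any heme remaining in or returned to the PBS, so even a faithful ratio would not be a percentage of added hemin.

I therefore expect the ratio to overestimate the ferrous fraction, possibly approaching one at every time point, and would not put it in the model. I would instead scan the intact, sealed suspension hourly in an integrating-sphere spectrophotometer, subtract matched hemin-free cells, and fit the Soret and visible bands to ferric and dithionite-reduced references for both bound and free hemin. Dividing the ferrous amount by the amount added gives net percentage reduction. First confirm that known ferric and ferrous mixtures can be resolved at your turbidity, and keep the pyridine assay only to check total heme recovery from pellet and supernatant.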